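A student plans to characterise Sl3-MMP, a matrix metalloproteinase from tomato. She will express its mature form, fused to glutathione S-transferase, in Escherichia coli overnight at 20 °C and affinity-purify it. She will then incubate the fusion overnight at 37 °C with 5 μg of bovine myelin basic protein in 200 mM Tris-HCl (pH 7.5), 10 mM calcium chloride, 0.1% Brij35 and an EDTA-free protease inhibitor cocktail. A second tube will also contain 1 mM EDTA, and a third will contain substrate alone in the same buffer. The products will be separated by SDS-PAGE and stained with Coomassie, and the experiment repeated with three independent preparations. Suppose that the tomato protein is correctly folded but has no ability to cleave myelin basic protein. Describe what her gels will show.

Myelin basic protein is largely unfolded, so throughout a night at 37 °C its backbone is exposed to any active protease in the tube. Since the tomato enzyme cannot cut it, the question is whether anything else will.

The main candidate is an E. coli protease carried through purification, which the substrate-only tube would not reveal. However, washing the affinity resin removes most host protein, and the cocktail suppresses the common serine and cysteine proteases. Some inhibitors decay over hours, but the irreversible ones will have acted by then. A host metalloprotease would escape the cocktail and could mimic EDTA-sensitive activity, yet it would have to digest roughly a tenth or more of the 5 μg to be obvious with Coomassie. That can happen with a dirty preparation, but faint nicking at most is likelier with a well-washed one.

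The EDTA also meets a tenfold excess of calcium. It binds zinc roughly a million times more tightly, so it can still capture zinc, although calcium slows the exchange and inhibition may be incomplete. With no cleavage to inhibit, this will not change the substrate band.

The fusion itself may aggregate during the warm incubation or, if active on other sequences, clip its own linker. That could produce extra bands, including GST near 26 kDa, which should not be mistaken for substrate products. Fragments of myelin basic protein would run below the parent band.

Her gels should therefore show an essentially intact myelin basic protein band at about 18 to 20 kDa, of similar intensity in all three lanes and across the three preparations. The two enzyme lanes will also contain the larger fusion band and perhaps some of its breakdown products. Any minor fragments already in the substrate will appear in every lane, with no convincing EDTA-sensitive digestion.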